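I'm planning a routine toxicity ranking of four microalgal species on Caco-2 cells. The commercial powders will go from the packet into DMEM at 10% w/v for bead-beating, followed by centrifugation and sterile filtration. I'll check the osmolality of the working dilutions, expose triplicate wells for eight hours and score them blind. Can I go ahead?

One thing gives me pause: each species will be judged from a single commercial lot, used as sold. Lots carry differences that no specification covers, and tidy replicates won't reveal them. Cereal analysts can get quite different resistant-starch values from one flour by changing between identically rated enzyme lots, even while their kit controls pass.

Normal osmolality could reassure you just as falsely, because these powders can do damage at doses that barely move it. Residues dried onto the algae will dissolve and pass through both your spin and your filter. You could overstate toxicity and end up ranking the manufacturers' processes.

Add a wash before the beads. Removable material, possibly culture salts, can cause much of the toxicity, and tolerated doses may double or rise a thousandfold without it. Mix each powder gently in isotonic DMEM at 10% w/v, pellet slowly, and repeat with fresh medium. Restore the volume, beat at 4°C, and titrate against unwashed extract from 1% to 0.0001%. Base your ranking on the washed series.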